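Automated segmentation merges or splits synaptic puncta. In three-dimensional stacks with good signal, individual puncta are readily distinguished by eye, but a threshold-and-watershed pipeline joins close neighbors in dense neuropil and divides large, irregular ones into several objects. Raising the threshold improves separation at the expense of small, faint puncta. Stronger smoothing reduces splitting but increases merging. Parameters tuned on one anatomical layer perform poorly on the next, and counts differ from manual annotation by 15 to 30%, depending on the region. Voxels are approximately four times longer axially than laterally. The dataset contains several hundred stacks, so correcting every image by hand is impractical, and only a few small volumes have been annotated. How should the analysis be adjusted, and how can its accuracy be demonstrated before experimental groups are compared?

Replace the global threshold with a method that detects punctum centers first and draws boundaries afterward. One threshold cannot handle both crowding and variable brightness.

- Set filter sizes and distances in micrometers, since ignoring the anisotropy distorts both smoothing and watershed.
- Subtract background and find seeds with a multiscale 3D Laplacian of Gaussian, thresholded against local noise.
- Run a seeded intensity watershed, limiting each object to about half its own peak. Rejoin neighbors separated by only a shallow dip.

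If errors remain layer dependent, train 3D StarDist for compact puncta or fine-tune Cellpose for irregular ones. Correcting automated masks is the quickest source of training labels. Inspect XZ views too, because predominantly axial merges may benefit from deconvolution.

For validation, annotate roughly 20 small crops of 50 to 100 puncta, spanning layers and groups, from animals excluded from tuning. Marking centers is sufficient for counts. Have two blinded annotators score a shared subset to establish human agreement.

Match detections to annotations one to one, and report precision, recall, merges, splits and count bias by layer and group. Totals alone mislead because merges and splits cancel. Set acceptance criteria beforehand, such as near-human agreement and a between-group difference in bias well below the effect sought. Then freeze the pipeline and compare groups with animals as replicates.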